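When does a negative test mean that nothing is there? A PCR screen for a Listeria lineage looks for one marker gene. Some true members have lost it, probably through mobile DNA nearby, and test negative although the rest of their genome is almost identical.

Sequence alignment can mislead too. Extra copies of a gene may seem to have no introns, simply because reads from those introns are too divergent to be placed. In each case, a relative escapes a test fitted to the reference version.

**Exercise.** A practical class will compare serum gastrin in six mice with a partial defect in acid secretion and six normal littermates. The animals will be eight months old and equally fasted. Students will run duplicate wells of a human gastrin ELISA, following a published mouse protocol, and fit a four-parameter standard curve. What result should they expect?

**Solution.** Here again, a test tuned to one version meets another that it may not register. Human gastrin is the reference, and mouse gastrin the possible counterpart of the markerless isolate or divergent intron. Physiology predicts a rise, but the readings could show little or none, falsely suggesting normal gastrin.

The outcome for this kit is uncertain. At least one published human ELISA misses established mouse hypergastrinaemia, and poor recognition is only a candidate explanation. The class should therefore run four known high-gastrin mouse sera and four matched normals, as well as spikes and dilutions. Read those first. If they don't differ by roughly the expected factor, record the run as uninformative and have spare aliquots measured by a mouse-validated radioimmunoassay.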